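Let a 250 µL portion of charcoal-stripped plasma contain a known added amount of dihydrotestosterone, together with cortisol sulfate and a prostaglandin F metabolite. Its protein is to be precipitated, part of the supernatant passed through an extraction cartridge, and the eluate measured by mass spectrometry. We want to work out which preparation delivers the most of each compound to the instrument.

Call the added amount N. A fraction p remains in solution after pretreatment and precipitation, a fraction t of that liquid is transferred, and a fraction s survives the cartridge. The amount delivered is N × p × t × s. Pipetting fixes t, so recovery corrected for transfer is p × s.

One might expect phosphoric acid to increase p by releasing bound compounds. In spiked, stripped plasma, however, it lowers overall recovery. Brief proteinase K digestion raises that recovery, possibly because less analyte is trapped in precipitated protein. Since nothing downstream retrieves material from a discarded pellet, the treatment belongs first.

The factor s falls for polar compounds when the load contains too much organic solvent. Precipitation leaves about 40% methanol, and diluting 375 µL to 600 µL gives 40% × 375/600 = 25%.

The preparation follows. Omit acid, add 5 µL each of proteinase K (20 mg/mL) and calcium chloride (0.25 M), and shake for 15 minutes at 37 °C. Precipitate with 125 µL of 0.1 M zinc sulfate plus 250 µL of cold methanol, centrifuge, dilute with water as calculated, and load onto HLB.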